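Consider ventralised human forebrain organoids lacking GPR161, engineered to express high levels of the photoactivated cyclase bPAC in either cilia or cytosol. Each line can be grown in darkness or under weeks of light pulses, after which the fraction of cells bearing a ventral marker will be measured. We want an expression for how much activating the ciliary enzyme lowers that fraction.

Suppose both lines have ventral fraction D in darkness. Light lowers it by A in the ciliary line and B in the cytosolic line, leaving D − A and D − B.

Subtracting the lit ciliary value from the lit cytosolic value gives A − B. This equals A only when B is zero. In these organoids B is positive, because chronically activated cytosolic bPAC also dorsalises, so the subtraction can erase a real rescue.

Within one line, however, D − (D − A) = A, whatever its starting fraction. Therefore calculate dark minus lit separately for each construct, and report both as treatment effects.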